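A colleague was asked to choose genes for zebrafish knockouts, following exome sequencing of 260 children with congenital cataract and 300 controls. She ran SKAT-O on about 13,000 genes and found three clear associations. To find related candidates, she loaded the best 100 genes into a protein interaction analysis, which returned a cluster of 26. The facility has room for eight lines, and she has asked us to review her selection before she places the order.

The order should wait, because more than half of that cluster could be unrelated to cataract. With a few strong rare-variant signals and a weak tail, the top 100 contains many null genes, and some will interact by chance. Keeping only the three clear hits would fail too, since it discards the candidates she hopes to find.

I recommend repeating the analysis with HotNet2, which spreads gene scores, called heat, across an interaction network. Too little heat travels to rescue unscored genes, so it effectively picks connected genes from the supplied list. That makes the list the main decision.

1. Rank all m tested genes by ascending p-value. At rank i, calculate q(i) as the minimum of m × p(j)/j over j ≥ i.
2. Keep the genes that are in the network and have q < 0.5.
3. If fewer than 20 qualify, use the 20 network genes with the smallest p-values, significant or not. She will probably need this step, and the software may refuse a shorter list.
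4. Assign those genes a heat of −log p, assign zero to the rest, and run HotNet2.
5. Report the subnetworks at all four values of the edge threshold δ, since there is no established way to choose one.

She should not substitute a bend in the local false discovery rate curve for this rule. That cutoff is unstable and can either exclude real genes or admit mostly noise.

For the fish, she should favor genes that persist across thresholds and have convincing variant evidence of their own. Any strong hit without network partners deserves separate consideration, because HotNet2 will miss it.

Twenty is a practical floor supported only by simulation. Before committing tanks, she can shuffle case-control labels and repeat everything, including selection, to see how readily similar clusters arise by chance.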